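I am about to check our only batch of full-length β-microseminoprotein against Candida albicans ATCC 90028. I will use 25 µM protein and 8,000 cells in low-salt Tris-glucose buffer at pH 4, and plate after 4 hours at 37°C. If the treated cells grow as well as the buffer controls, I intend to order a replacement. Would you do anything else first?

Retest with equimolar EDTA before ordering. This protein can appear inactive in acidic buffer and still kill when EDTA is added, and a buffer made without calcium is not necessarily metal-free.

Keep your assay conditions and run buffer, 25 µM EDTA, 25 µM protein, and both together. Judge the mixture against EDTA alone. Should EDTA kill by itself, reduce it and repeat. Should nothing kill, confirm the assay with active material before replacing the batch. If only the mixture kills, keep the batch for chelator-tolerant work and state that it requires EDTA.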